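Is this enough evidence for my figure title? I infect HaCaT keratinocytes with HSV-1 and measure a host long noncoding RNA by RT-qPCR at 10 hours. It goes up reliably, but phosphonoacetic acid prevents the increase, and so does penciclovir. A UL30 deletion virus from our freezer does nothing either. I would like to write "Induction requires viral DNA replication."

All three of your controls disable the polymerase, so all leave few templates and much less viral RNA. A response to abundant viral expression could vanish in exactly this way. Borrow an ICP4-deficient strain, which transcribes heavily without replicating. Sequence every group, drugs included, spiking equal RNA inputs before rRNA removal, and calculate viral reads ÷ spike-in reads × 1,000,000. Induction by that strain, confirmed by a second assay and flat genome qPCR, overturns your title. No induction leaves it plausible, but confounded unless some nonreplicating infection reaches the viral RNA level of an inducing one.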